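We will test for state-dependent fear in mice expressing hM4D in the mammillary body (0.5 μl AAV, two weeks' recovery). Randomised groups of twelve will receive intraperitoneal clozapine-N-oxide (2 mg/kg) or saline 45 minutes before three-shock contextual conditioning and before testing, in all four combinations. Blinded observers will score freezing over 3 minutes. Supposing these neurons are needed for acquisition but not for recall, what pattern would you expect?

I'll start with what each injection should do. At 45 minutes, CNO should be suppressing the hM4D neurons, and its effect should cover the session and have worn off by a test a day or more later. If these neurons are needed only for acquisition, the training injection should determine freezing. State dependence predicts something else: both matched groups would freeze well, and the mismatched groups poorly.

I do wonder whether CNO could produce the acquisition deficit by itself, since some converts to clozapine and every mouse here expresses the receptor. It would have to blunt shock processing or learning substantially, while leaving freezing at test unchanged. At 2 mg/kg in mice, the resulting clozapine exposure is low, and I would expect little effect on conditioning with three shocks. Appreciable sedation should also appear as reduced exploration before the first shock. A control-virus group given CNO would secure the attribution, but I don't expect this to change the pattern.

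I also wonder about the 0.5 μl injection, which could spread into the neighbouring supramammillary region. That is plausible for such a small target and deserves histological mapping. It affects which neurons get the credit, though, and doesn't alter the prediction if the silenced population is needed for acquisition alone.

So I expect high, similar freezing in the saline–saline and saline–CNO groups, naming the training injection first, and low, similar freezing in the CNO–saline and CNO–CNO groups. The low groups may stay above baseline, because hM4D silencing is incomplete. That amounts to a main effect of training treatment, with little effect of test treatment and no interaction. The most informative group is CNO–CNO: its failure to recover when the training state is reinstated would point to impaired memory formation and argue against state-dependent retrieval.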